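A hasty reader, seeing macrophages release equal cytokine in response to a bacterial mutant and its parent, would call the strains equally stimulating. Yet the cells may ingest more of the mutant, and those numbers probably make up for weaker stimulation by each bacterium.

Similarly, psychologists score choices of the less valuable option as exploration. Once rewards are reversed, sheer habit produces those choices too. Either measure can be topped up from an unintended source.

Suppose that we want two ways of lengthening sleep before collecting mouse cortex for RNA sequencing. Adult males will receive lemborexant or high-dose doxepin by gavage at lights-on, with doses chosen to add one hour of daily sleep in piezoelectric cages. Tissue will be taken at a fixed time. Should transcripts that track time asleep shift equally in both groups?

The hour is inferred from signs that another state can share, so identical totals may have different contents. Like surplus bacteria or habitual choices, sedated waking probably pads the count, since it too brings stillness and even breathing. We should suspect a smaller shift with doxepin, which could be misread as drug-specific gene regulation.

Piezo scoring can err differently for each drug, and overstates sleep especially under doxepin. Equal gains therefore cannot eliminate duration as the reason for differing expression. Before collecting tissue, record EEG/EMG with piezo in a subset under vehicle and both drugs, dosed as planned. Bias is piezo sleep minus EEG sleep, and true gain is piezo gain minus (drug bias − vehicle bias). Set the final doses by EEG total and NREM sleep.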